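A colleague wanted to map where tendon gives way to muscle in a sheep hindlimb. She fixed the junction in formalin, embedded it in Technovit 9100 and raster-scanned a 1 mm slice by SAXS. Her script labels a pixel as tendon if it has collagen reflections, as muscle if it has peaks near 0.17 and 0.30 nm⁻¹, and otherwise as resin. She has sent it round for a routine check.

Both tissues could end up labelled as resin. Technovit 9100 can erase collagen's D-period reflections yet leave the muscle (1,0) and (1,1) pair at roughly 1.4 times native q. Neither mechanical strength nor behaviour in ethanol alone predicts this.

She should start two broad Gaussians, plus background, near 0.25 and 0.43 nm⁻¹ and refine them on summed equatorial profiles, since these estimates rest on little evidence. She should keep her tendon rule only if summed meridional profiles show orders of a 64–67 nm repeat. Missing orders would not mean missing tendon.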